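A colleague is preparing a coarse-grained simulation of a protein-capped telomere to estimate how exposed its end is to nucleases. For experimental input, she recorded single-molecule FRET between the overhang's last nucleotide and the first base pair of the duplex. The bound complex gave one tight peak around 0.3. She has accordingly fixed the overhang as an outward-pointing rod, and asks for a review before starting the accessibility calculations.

Most people would convert the peak to a distance and restrain the model just as she has. However, every exposure estimate would then inherit an untested assumption. Her dyes report only the separation of tip and junction, and the tip could spend time against another part of the duplex. In E = 1/[1 + (r/R0)^6], with a Förster radius R0 of 5.4 nm, increasing the separation r by about 2 nm turns 0.9 into 0.4.

Before simulating, she should keep the tip donor and compare the junction acceptor with acceptors roughly four and eight base pairs inward, under the same conditions. Each needs bare and bound baselines and hundreds of individually inspected traces, at 100 ms per frame or faster. Any excursions should survive protein washout and be independent of protein concentration, with binding resistant to competitor DNA.

If they appear, the model needs a looped state, with rates taken from the placement giving the widest reproducible range and distances treated as approximate. If all positions stay quiet, the rod is better supported on that timescale.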